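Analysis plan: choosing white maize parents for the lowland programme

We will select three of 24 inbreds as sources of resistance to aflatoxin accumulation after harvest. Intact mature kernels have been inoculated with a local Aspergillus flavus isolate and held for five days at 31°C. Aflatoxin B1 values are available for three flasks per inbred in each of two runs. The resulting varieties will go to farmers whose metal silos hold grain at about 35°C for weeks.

Before naming parents, we will retest every finalist at 35°C, alongside matching flasks at 31°C and with both resistant and susceptible checks. Existing rankings are insufficient because living kernels can lose resistance at 35°C while the fungus still makes abundant toxin. Our best inbred could become as contaminated as our worst.

We will analyse log toxin for inbred, temperature and their interaction, then favour inbreds whose higher temperature-specific mean is lowest. If all fail hot, we will seek other germplasm. Evidence for this failure covers few entries, so each finalist needs its own test.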